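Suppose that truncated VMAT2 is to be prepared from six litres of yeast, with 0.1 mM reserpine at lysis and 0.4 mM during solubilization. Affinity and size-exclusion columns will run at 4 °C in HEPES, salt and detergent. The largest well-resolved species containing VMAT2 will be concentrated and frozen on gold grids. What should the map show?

Notice that the ligand meets only crude material. A reputation for tight binding, earned in energized membranes, may not carry through extraction and washing.

Here both columns lack reserpine, so be prepared for an empty, lumen-facing transporter, easily mislabelled as the inhibited state. It is unknown whether early drug fails to bind or leaves later, and laboratories' results vary. The large species offers no reassurance. Early reserpine can bring VMAT2 into a complex with yeast cytochrome c oxidase, so extra size establishes neither occupancy nor oligomerization.

The remedy is to dose after purification, when even this gradient-stimulated inhibitor can bind without a gradient. Identify the large species by gel and by mass spectrometry against the yeast proteome. Then give half the sample 100 µM reserpine, in molar excess, for two hours on ice. Freeze both halves, and compare them for pocket density and the cytoplasm-open conformation expected of bound protein.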